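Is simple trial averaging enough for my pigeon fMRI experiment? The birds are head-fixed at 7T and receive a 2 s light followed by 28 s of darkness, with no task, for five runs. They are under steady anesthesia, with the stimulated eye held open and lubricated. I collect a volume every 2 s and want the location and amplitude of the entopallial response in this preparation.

Yes, it is. Passive stimulation becomes a problem when awake, habituated pigeons drift off and close their eyes during the dark intervals. Those birds are kept attentive with approved overnight water restriction and a sip at each light. Yours are anesthetized with the eye held open, so light reaches the retina on every trial and there is no engagement to maintain. Keep your passive design, and do not offer water to an anesthetized bird.

Mask the eyes before motion correction. Use your first run to find responsive voxels in the entopallium, then set that run aside so that voxel selection doesn't inflate the amplitude. Extract the region's signal from the other four runs and detrend it. For each trial, calculate 100 × (S − B)/B, where S is the signal at each time point and B is the signal in the 2 s before onset. Average these traces and read off the peak.

Monitor temperature and breathing as usual, and report the anesthetic regimen, since it can affect both the size and timing of BOLD responses.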